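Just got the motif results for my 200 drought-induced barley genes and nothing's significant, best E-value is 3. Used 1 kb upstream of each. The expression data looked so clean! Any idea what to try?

Your expression data may be fine. My best bet is that the list mixes several drought pathways, and 1 kb of barley sequence dilutes each signal further.

First, test known motifs, which is more sensitive than discovering new ones. Run SEA or AME with the JASPAR plant collection, using a few thousand expressed but unresponsive promoters of similar GC content as controls. ABA response elements and DREB sites are your positive controls. If they show up, the sequences are sound and discovery just lacked power. Split the genes by timing or coexpression, or take the strongest 50 to 100, and rerun STREME on 300 to 500 bp at widths of 6 to 12.

The next suspect is transposon sequence, which is abundant in barley, so mask repeats in both sets. If even the known elements are missing, check the extraction. View five minus-strand genes in a browser alongside your reads, confirming that you took the correct side and that the annotated starts are believable. Also make sure the genome and annotation are the same Morex release.

If that all checks out, the sites may be further away, so search nearby open chromatin from published barley ATAC-seq, or regions conserved with wheat and Brachypodium. Don't pursue the hit at E = 3, since chance alone gives motifs that good.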